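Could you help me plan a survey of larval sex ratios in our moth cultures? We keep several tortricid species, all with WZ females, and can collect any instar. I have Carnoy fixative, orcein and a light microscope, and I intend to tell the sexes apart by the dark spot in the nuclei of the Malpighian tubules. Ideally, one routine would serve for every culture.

Most people would start with the biggest caterpillars, expecting their many W copies to make the clearest spot. That works in some species, but in *Lobesia botrana* a spot that is obvious in third instars can dwindle or disappear in fifth instars. Females then pass for males, however good the stain. Close relatives differ, so build your routine this way.

1. Collect at about the third instar, when the nuclei are oval and less polyploid.
2. Give the tubules a short Carnoy fixation, apply 1.5% lactic acetic orcein and examine many nuclei per animal.
3. For each species and stage, score independently sexed controls blind. The known patterns rest on one population per species, so yours need checking.
4. Call a consistent spot female. Call its absence male only where control females dependably have one, and otherwise list the animal as undetermined, keeping it in the total.
5. For older larvae that lack this validation, inspect the gonads or rear them to pupae.

An even sex ratio is no substitute for those controls.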